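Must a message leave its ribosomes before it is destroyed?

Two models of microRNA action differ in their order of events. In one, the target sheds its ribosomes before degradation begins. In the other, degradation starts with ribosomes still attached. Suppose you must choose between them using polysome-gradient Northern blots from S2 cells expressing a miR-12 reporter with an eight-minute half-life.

The choice turns on whether partly degraded molecules sediment with ribosomes, so the preparation must be able to reveal them. Simply freezing ribosomes with emetine leaves these species faint. An apparently empty blot may then be taken, wrongly, as support for ribosomes leaving first.

For an unstable S2 reporter, briefly interrupting transcription before the freeze makes the fragments easy to see. The likely explanation is that they make up more of the pool when fresh transcripts stop entering it. A reasonable first schedule is ten minutes in 5 µg/mL actinomycin D, about one half-life, and ten further minutes with 100 µg/mL emetine.

Look for shorter polysomal RNAs that hybridize to the 3′ part of the coding region but not the 5′ part, and that are much scarcer when the miR-12 sites are mutated. This pattern cannot tell you what share of normal decay occurs on ribosomes, because shutoff alters the amounts and some fragments might form during arrest. If you find it, favor decay on ribosome-bound RNA, and state the drug conditions with that conclusion.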